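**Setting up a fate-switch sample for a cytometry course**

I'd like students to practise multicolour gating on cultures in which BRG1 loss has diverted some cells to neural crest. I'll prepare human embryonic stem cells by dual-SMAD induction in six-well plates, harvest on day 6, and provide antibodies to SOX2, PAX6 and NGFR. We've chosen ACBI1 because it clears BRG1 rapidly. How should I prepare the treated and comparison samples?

**Best answer**

Your demonstration relies on intercepting a choice that cells start making as soon as their medium changes. In such cases, how fast a protein vanishes is an incomplete guide to when you should remove it. A little may survive into the critical hours, or the work it did may take longer to undo.

One or the other probably applies to BRG1 at the onset of neural induction. If ACBI1 first arrives with the SMAD inhibitors, expect the SOX2/PAX6 double-negative population to be much smaller than it could be, with little sign of crest. Your class could gate perfectly and still conclude that BRG1 hardly matters.

Have BRG1 gone before you induce, which means pretreating even with this compound. Give 0.5 µM ACBI1 in pluripotency medium for 24 hours, with DMSO on the control plate, and use spare wells to confirm depletion and continued OCT4 and NANOG expression. Then seed 200,000 single cells/cm² on Matrigel in induction medium with compound and 10 µM Y-27632, feeding with fresh compound every day. Something approaching one cell in ten should be NGFR-positive, though lines may differ. Have students identify crest with all three markers, because many other cells keep PAX6.

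For comparisons, change the beginning and end of treatment separately. Alongside vehicle and continuous treatment, prepare a day 0 start and two pretreated samples, washed out on days 0 and 3. Rehearse these once in your line, expecting a clear crest population only in the continuous and day 3 washout tubes.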